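When parts of a system lose a signal at different rates, a late sample favors those that hold it longest. Give a fish tank low doses of antibiotics, and bacterial communities change in both water and skin. Soon after dosing ends, the water can look normal, possibly because it is being replaced, while the skin remains altered.

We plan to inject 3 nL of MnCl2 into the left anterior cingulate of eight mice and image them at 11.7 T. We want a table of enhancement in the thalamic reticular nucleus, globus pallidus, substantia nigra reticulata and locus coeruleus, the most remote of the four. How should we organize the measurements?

The task follows several compartments after a limited exposure. Once supply dwindles, any compartment with ongoing losses can slip back toward baseline.

- The antibiotic course matches the injected deposit, whose signal nearly vanishes within a day.
- The water matches targets where clearance probably overtakes supply.
- The skin loosely matches targets that stay enhanced, although these actually keep gaining.

One next-day scan would therefore make early targets seem weakly labeled. Sampling at the end of dosing suits the tank, but manganese must first travel, and no single time suits all four regions.

Which regions fade has to be learned, since distance predicts it badly. The locus coeruleus and reticular nucleus enhance by 6 h and decline by 24 h. The pallidum and nigra, both nearer than the locus coeruleus, increase, possibly through synaptic relays. Scan before injection and at 30 min, 6 h and 24 h. After alignment and normalization, calculate 100 × (S(t)/S(30 min) − 1), where S is mean regional intensity, and give each delayed time its own column.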